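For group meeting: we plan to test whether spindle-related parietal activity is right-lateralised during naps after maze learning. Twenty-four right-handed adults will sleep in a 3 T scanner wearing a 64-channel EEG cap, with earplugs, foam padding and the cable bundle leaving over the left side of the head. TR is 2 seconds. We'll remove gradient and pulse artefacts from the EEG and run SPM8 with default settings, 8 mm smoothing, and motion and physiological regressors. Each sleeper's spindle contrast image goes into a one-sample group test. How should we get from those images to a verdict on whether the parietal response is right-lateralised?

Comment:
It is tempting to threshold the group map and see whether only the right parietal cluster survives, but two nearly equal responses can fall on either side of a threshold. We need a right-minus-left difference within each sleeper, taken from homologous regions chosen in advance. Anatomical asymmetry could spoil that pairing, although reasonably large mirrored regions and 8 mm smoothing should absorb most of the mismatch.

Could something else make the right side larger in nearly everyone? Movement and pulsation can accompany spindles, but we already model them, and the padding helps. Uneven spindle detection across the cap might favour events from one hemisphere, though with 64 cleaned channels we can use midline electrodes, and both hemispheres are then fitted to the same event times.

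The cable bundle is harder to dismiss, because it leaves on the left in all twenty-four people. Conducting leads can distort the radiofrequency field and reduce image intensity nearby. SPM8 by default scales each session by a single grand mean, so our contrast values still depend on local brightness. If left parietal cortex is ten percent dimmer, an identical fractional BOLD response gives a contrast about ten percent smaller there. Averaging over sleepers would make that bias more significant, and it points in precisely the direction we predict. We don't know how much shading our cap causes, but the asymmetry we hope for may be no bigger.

What if the shading is deep enough for SPM to treat cortex as outside the brain? Its default cutoff is 80% of the global mean, and the group analysis needs each voxel in all twenty-four people. A blank left parietal region might then never have been tested, and regional averages would silently omit it.

So we'll start by laying each sleeper's mask over their mean image and measuring parietal coverage on both sides. If cortex with usable signal is missing, we'll refit using an explicit brain mask and a lower intensity threshold. If it can't be restored, we'll give no verdict. With coverage confirmed, we'll convert responses to percent signal change and claim right lateralisation only if the right-minus-left difference is reliably positive.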